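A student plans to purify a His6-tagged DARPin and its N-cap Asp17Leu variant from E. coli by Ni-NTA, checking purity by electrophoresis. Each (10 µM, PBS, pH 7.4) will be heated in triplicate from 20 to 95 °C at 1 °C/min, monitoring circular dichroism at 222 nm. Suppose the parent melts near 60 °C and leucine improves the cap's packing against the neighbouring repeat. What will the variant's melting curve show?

Your protein starts in the E. coli cytoplasm, where DARPins generally fold well and stay soluble. Any inclusion bodies are left in the lysis pellet, and most host protein goes in the Ni-NTA washes. Soluble oligomers could travel with the monomer, however, and a denaturing gel would not reveal them. Could the extra leucine make the variant associate, so that its melting temperature reflects contacts between molecules? That would require a substantial fraction to be associated at 10 µM, tightly enough to shift melting by several degrees. With a highly soluble scaffold and a leucine packing against its own neighbouring repeat, this is unlikely. Size exclusion could confirm it, but I would not make the prediction depend on that.

Next comes exchange into PBS, which should leave behind the imidazole that would otherwise absorb in the far ultraviolet. Protein lost to membranes or tubes at this stage reduces the signal amplitude without moving a monomer's midpoint. In the cuvette, the signal at 222 nm reports the helices, and heating converts them to a largely disordered chain. That chain could aggregate and drop out of the beam, making the midpoint an apparent value. To hide the stabilisation, though, aggregation would have to affect the variant much more than the parent, and one substitution gives little reason to expect that. Cooling and rescanning will show whether the curves support a thermodynamic fit.

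You should see a cooperative, sigmoidal loss of negative ellipticity shifted to a higher temperature than the parent's, starting from much the same folded signal. Replacing a poorly accommodated aspartate with a well-packed leucine stabilises the cap and the repeats coupled to it. As a rough estimate, expect a midpoint 5 to 15 °C higher, around 65 to 75 °C, leaving enough of the scan to define the unfolded baseline. The plan is sound as it stands.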